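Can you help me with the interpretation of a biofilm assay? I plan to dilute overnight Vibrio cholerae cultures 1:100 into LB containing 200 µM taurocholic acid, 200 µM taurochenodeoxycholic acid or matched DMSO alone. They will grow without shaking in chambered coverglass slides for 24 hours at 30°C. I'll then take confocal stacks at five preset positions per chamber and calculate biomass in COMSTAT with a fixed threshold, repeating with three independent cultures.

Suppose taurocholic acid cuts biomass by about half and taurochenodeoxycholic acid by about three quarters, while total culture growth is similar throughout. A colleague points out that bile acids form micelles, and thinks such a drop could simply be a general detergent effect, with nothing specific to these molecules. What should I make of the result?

Detergent solubilisation depends on micelles, which form only above a threshold concentration. That is roughly 3–10 mM for taurocholate and 1–3 mM for taurochenodeoxycholate, depending on salt. At 200 µM you are about fivefold or more below the lower threshold and at least fifteenfold below the other, and the salt in LB won't close that gap. Individual molecules can still associate with membranes and surfaces, but wholesale stripping of a biofilm is unlikely at this dose. Unchanged growth also argues against appreciable membrane damage, as you would expect in an organism adapted to millimolar intestinal bile.

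The matched DMSO controls for solvent, while preset positions and a fixed threshold guard against selective measurement. The assay doesn't identify a molecular target, but a general detergent action is a poor explanation.

I would take the result as real inhibition of biofilm accumulation without growth inhibition, by about half for taurocholic acid and three quarters for taurochenodeoxycholic acid, with the latter more effective at this concentration.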